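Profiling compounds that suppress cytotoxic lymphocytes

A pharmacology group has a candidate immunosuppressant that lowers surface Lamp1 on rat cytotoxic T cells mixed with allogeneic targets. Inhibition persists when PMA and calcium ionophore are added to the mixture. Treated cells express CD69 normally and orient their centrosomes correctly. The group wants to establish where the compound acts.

Robust degranulation needs integrin-dependent target contact even when drugs bypass the TCR. An adhesion inhibitor can therefore resemble a fusion inhibitor, sparing both CD69 and polarisation.

For treated and vehicle cells, subtract Lamp1 with PMA and ionophore alone from Lamp1 with targets added too. If only this difference shrinks, suspect contact. Count conjugates as a fraction of all T cells, then test ICAM-1 adhesion and, with DNA tension probes, pulling. Examine granules once these prove normal. Findings differ across laboratories and come chiefly from mice, so check whether LFA-1 blockade removes the difference in your cells.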